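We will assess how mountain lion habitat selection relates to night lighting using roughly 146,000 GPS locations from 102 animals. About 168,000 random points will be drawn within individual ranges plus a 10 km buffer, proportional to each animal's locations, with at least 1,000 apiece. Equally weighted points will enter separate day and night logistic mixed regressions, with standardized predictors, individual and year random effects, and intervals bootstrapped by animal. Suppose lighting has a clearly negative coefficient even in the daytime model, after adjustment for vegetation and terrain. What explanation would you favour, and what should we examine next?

Used-versus-available regression estimates relative selection, with random points describing the landscape on offer. Their near parity with used points might raise concern, but the ratio mainly sets the intercept. With 168,000 points and at least 1,000 per animal, any approximation error is very unlikely to produce a clearly negative lighting slope.

Since lamps contribute almost nothing in daylight, I would favour avoidance of the development and human activity that lighting marks. Daytime beds may also reflect where animals travelled overnight. Next, add building density and road proximity, then test a day-versus-night interaction with lighting, bootstrapped by animal. Stronger avoidance at night, at comparable development, would support a role for light itself.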